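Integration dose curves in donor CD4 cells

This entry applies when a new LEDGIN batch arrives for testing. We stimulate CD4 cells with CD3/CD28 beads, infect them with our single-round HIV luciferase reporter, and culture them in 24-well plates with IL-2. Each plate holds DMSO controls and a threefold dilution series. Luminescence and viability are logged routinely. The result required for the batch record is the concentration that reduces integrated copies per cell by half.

Waiting a week for unintegrated DNA to clear can flatten or invert this curve, because expressing cells appear to be outgrown while silenced proviruses remain.

1. Harvest part of each well around day 3 to limit selection.
2. Run nested Alu-LTR qPCR against a single-copy gene, because total DNA includes unintegrated forms.
3. Fit copies relative to DMSO to obtain the batch value.
4. Repeat around day 7 and divide by each well's day 3 copies. Ratios rising with dose indicate selection.
5. Check this for every donor, because the supporting evidence is sparse.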